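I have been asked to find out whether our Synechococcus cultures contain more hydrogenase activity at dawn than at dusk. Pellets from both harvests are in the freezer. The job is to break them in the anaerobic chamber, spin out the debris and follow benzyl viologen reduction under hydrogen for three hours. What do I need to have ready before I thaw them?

Rates from cleared extracts can understate hydrogenase activity even when everything stays anoxic. So I will pass each supernatant through a desalting column in anoxic buffer, measure protein, then add fresh reduced glutathione to 2.5 mM. Together these steps may double the peak rate and sustain a reaction that could otherwise stall within about half an hour. I need both, because activity still fades after desalting alone. The benefit may differ in our strain, so I will first assay one extract untreated, desalted, and desalted with glutathione.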